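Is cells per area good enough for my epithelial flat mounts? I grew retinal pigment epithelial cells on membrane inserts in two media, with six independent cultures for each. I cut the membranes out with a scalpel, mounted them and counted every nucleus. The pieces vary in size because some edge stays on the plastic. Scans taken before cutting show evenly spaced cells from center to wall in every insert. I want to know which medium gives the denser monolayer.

Yes. Unequal trimming distorts a comparison when the discarded edge differs in density from the rest. That happens in dissected retinas, where losing the sparse periphery inflates ganglion cell density and you have to compare a region that all specimens share. Your scans show uniform spacing right up to the wall, so trimming removes cells and area in equal proportion. Divide each count by the area of its own piece, then compare the media with one value per culture. There is no need to crop the pieces to match.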